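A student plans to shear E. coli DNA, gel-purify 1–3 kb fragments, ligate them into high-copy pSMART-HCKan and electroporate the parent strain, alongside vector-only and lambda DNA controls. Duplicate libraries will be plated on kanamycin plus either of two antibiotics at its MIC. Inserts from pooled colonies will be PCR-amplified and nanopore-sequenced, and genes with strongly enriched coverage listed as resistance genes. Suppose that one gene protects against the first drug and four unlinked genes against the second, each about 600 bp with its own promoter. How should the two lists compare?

Consider a cell just after electroporation. It must reseal, establish its plasmid and make protective protein before meeting the drugs. Immediate plating could kill useful clones, but the usual recovery of about an hour, with native promoters and rising copy number, should generally suffice.

On the plate, each protected cell founds its own colony, so the four genes compete little. Pooling and PCR then divide the reads among them. Could that push some below the threshold? A 2 kb insert is roughly 1/2,300 of the genome, so a lone protective locus could be enriched up to about two thousandfold, and each of four about five hundredfold. Background growth at the MIC and unequal colony sizes would reduce these rough figures, but all should remain conspicuous.

The more consequential point is that the cell survives with its whole insert. A protective 600 bp gene arrives with 0.4–2.4 kb of neighbouring DNA, which is replicated, amplified and sequenced along with it. Random shearing makes coverage peak over the required gene and taper on either side. For 2 kb inserts, a position 700 bp beyond the gene still receives roughly half the peak coverage. Since E. coli has about one gene per kilobase, immediate neighbours will also be strongly enriched, despite doing nothing. Duplicate libraries will reproduce this, and neither the vector nor the lambda control will expose it.

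The first drug should therefore give one enriched region and the second four, each somewhat lower. The second list should be about four times longer, but both will be inflated, to roughly three to five genes and twelve to twenty genes, mostly passengers. The student should count peaks as loci, use the full-length reads to identify the intact gene shared by inserts at each peak, and test that gene alone before calling it a resistance gene.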